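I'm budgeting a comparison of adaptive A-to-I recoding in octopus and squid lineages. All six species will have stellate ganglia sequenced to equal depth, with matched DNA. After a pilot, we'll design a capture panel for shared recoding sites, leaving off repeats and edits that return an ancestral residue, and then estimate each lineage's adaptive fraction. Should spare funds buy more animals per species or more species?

Uneven coverage is the familiar hazard in such comparisons, but your equal depths address it.

Your allocation depends on an earlier choice, which is to admit cases by a trait that both competing explanations produce. The error from such a choice is built into the sample, and replication only measures it more precisely. Here the trait is restoration. An edit can return an old residue because G would be better, or because having both residues is useful. Your panel would omit both kinds while keeping novel edits that now favour G, so a difference between lineages could reflect what was left off.

An ancestral G was tolerated, but needn't be superior. Pay first for coverage of all edited sites, including restorative, synonymous and weak ones, and for background coding sequence. You can then cap the strong recoding sites (above 10% editing) that favour A: multiply the strong synonymous count by the recoding-to-synonymous ratio among weak sites (below 5%). This assumes weak sites favour A and stronger unwanted editing is purged at least as effectively. Without a benefit of editability, the others must favour G. Simulate replacements at the background nonsynonymous rate for the first group and the synonymous rate for the second, and see whether each lineage has fewer.

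Spend what remains on species. Ancestral editing must be called without the tested descendant, and labs reach opposite conclusions about replacement for reasons still unknown. Extra species let you vary the sample while holding the calling rule fixed, and then do the reverse.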